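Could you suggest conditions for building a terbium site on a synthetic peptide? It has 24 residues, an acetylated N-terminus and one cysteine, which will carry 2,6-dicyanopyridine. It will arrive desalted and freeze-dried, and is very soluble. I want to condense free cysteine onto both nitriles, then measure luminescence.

Your starting material brings almost no salt, and your reagent carries charged groups. Reactions between charged partners can depend on ionic strength, so conditions from similar chemistry may transfer poorly.

On a protein, this condensation is unexpectedly slow. Overnight, 10 mM cysteine converts neither nitrile without salt and only one with 300 mM NaCl. Salt may screen repulsion involving cysteine's carboxylate, though that is untested. I suspect your peptide could stall too, and you might mistake an unfinished site for a poor emitter.

Start with the protein recipe, which supplies both salt and concentrated aminothiol. Incubate 50 µM conjugate for 30 minutes at 25 °C with 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. Since a peptide may behave differently, check its mass before adding terbium. It should be 208 Da heavier than the conjugate you received, whereas 104 Da means only one addition.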